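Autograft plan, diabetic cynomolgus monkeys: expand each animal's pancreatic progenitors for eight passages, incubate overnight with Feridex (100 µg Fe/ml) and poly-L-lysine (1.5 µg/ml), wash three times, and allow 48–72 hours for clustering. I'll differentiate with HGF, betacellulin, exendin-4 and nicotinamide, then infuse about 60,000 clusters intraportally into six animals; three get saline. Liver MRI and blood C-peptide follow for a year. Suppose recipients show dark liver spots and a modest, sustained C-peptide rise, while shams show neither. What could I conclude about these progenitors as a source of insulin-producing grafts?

I would first check whether the dose could account for the signal. Assuming roughly 3 to 5 kg per monkey, you are infusing 12,000 to 20,000 clusters per kilogram, against roughly 10,000 islet equivalents per kilogram for a therapeutic islet graft. If the clusters are islet-sized, even a small fraction of normal output could give a modest C-peptide rise. Peptide carried in with the cells cannot sustain it, since its circulating half-life is only about half an hour.

The iron might impair differentiation. Loading is probably of the order of picograms to tens of picograms per cell, mostly held as coated particles in endosomes, which cells generally tolerate. To overturn a positive result, though, the label would have to create secretion, and impairment would only make you underestimate the cells. An unlabelled aliquot tested for glucose-stimulated secretion would measure any penalty.

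The label's lifetime matters more for the imaging. Many intraportal clusters die within days, while their iron can remain in liver macrophages for weeks to months. Dark spots therefore show where material lodged, but cannot count living cells.

Finally, native beta cells make identical C-peptide. Spontaneous recovery should also appear in the shams, however, and is unlikely to favour all six recipients. Graft-assisted pancreatic recovery remains possible, but is a less direct explanation than secretion by cells differentiated for that purpose.

You could reasonably conclude that these expanded, labelled and differentiated cells provide a modest, sustained gain in insulin production, most likely from the grafts themselves. That supports them as a candidate source, without establishing glucose responsiveness or a therapeutic dose. A glucose challenge, insulin requirements and terminal staining of liver and pancreas for insulin, with iron and macrophage markers in the liver, would establish how useful the secretion is and confirm its origin.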